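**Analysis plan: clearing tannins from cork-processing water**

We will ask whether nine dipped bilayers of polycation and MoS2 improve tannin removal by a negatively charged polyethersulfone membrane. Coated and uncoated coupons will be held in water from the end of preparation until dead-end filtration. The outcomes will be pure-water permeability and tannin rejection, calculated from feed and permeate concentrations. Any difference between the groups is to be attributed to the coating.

That attribution requires the coating to stay in place. On polysulfone/sulfonated polysulfone, never-dried MoS2 multilayers can partly peel off in water, and brief drying largely prevents it at some cost in permeability. Polyethersulfone is untested, so we will assume that peeling is possible. Lost film would make the coating seem more permeable and less selective than it is.

The polycation will be reduced graphene oxide functionalized with poly(diallyldimethylammonium chloride), which on the polysulfone blend loses about 20% of its permeability to drying, half the loss with the free polymer. Finished coupons will receive 10 minutes at 60 °C, without full dehydration of the support. Bare controls will receive the same, so that drying losses are not credited to the coating.

Because the support differs, we will first immerse matched dried and undried coupons and look for detached film. Shedding from dried coupons will send us back to support charge and layer count. We expect them to hold, and will then use dried coupons throughout, precompressing at 60 psi and reporting permeability and tannin rejection together at 40 psi.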